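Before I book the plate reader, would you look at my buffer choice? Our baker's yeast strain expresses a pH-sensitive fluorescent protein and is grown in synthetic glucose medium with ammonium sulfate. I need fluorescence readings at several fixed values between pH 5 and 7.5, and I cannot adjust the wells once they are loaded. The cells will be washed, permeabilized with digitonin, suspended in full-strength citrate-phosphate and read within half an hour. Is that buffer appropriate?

Use the full-strength citrate-phosphate as you intended. Verify each buffer's pH at the reading temperature, suspend equal amounts of washed cells, and let the signal stabilize. Subtract the background from matching nonfluorescent cells, then plot the signal against measured buffer pH.

Strong citrate-phosphate causes trouble when yeast has to grow in it. Near pH 7, a concentration of only about 35 mM can produce a lengthy lag. For growing batches, the answer is to reduce the need for buffer by supplying urea and ammonium sulfate at 2.5 g/L each. Their opposite effects on pH largely cancel, without the growth penalty that urea alone can bring.

Your cells are permeabilized and are read within half an hour, so there is no growth to protect. They have also been washed out of their medium, leaving no ammonium supply to drive acidification. What you need is for the buffer to impose its pH firmly on the cell interior, and a concentrated one does that well. Neither the buffer nor your preculture medium needs changing.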